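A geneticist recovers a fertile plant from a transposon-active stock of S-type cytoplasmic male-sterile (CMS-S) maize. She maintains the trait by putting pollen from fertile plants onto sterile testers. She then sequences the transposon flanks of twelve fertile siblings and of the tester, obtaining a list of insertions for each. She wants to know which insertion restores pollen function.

**1. Must the causal insertion appear in all twelve siblings?**

No. Loss of function at many loci restores CMS-S pollen, and only restored pollen sires seed. Every cross therefore selects for new restorers, so a fertile sibling can truly lack the original. Deeper sequencing cannot change that.

**2. How many absences should she allow?**

With n plants and an independent exception rate e, demanding perfect sharing loses the gene with probability 1 − (1 − e)^n. At an illustrative e of 0.06, that is about half. She should allow the smallest number of absences whose cumulative binomial probability exceeds 95%, which means keeping insertions found in at least ten of twelve. Only about 2% of the father's unlinked heterozygous insertions will pass. The true rate is uncertain, so she should revise e as she genotypes.

**3. What should she do with a fertile noncarrier?**

She should confirm the absence by PCR and cross it with a known CMS-S heterozygote. Provided the original restorer is homozygous seed-lethal, about half defective kernels indicates allelism and counts against the candidate. Normal kernels indicate a different restorer, and the candidate stands.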